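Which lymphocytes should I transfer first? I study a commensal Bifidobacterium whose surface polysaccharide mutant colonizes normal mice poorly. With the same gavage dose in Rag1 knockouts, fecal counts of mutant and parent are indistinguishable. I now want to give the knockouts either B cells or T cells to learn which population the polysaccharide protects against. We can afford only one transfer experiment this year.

Reusing the normal dose and reading equal counts as rescue is common, but it can mislead. A permissive host may let a poor colonizer catch up, possibly because both strains approach a ceiling. Your transfers could end up chasing an attachment defect.

First, give Rag1 knockouts each strain at your current dose and at least one tenfold lower dose. Look for a dose where the parent colonizes reliably, well above detection, and the mutant lags. Confirm any gap in about ten fresh mice per group, including a complemented mutant, and report all doses. Evidence for this masking is limited, so your own pilot must set the range.

A confirmed gap means the polysaccharide does something independent of B and T cells. To see whether they also contribute, run both hosts at identical doses and test the strain-by-host interaction on log10 counts at each.

Fund the transfers if the gap is clearly larger in normal mice, or if the strains stay equivalent in knockouts near the parent's colonization threshold and diverge in normal mice only as adaptive responses develop.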